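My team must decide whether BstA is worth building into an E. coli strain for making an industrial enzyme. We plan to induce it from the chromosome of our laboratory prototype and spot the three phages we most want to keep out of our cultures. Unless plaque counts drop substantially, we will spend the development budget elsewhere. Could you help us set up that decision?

That rule could discard a useful defense, because induced BstA in laboratory E. coli frequently restrains phage more in liquid than spot plates reveal. Alongside the spots, induce triplicate cultures at OD600 0.4 for 15 minutes, add each phage separately to 100–1000 PFU/mL and shake for 2–4 hours. Stop with chloroform, centrifuge and count phage on a susceptible, undefended host. Compare output per input phage with mock-induced cultures. If BstA strongly curbs multiplication without slowing the cells, advance it to process testing even if the plates look unimpressive.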